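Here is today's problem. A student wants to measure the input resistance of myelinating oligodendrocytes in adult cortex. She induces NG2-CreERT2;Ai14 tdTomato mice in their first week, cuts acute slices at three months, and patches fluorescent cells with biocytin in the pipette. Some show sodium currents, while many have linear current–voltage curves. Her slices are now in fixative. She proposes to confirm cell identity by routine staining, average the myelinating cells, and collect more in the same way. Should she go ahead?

Her reporter is tdTomato, and that is what decides the answer. You would worry if she were finding cells by native GCaMP3 fluorescence. In NG2-CreERT2;GCaMP3 slices, that signal dims with maturation, so the visible cells with linear curves are mostly still differentiating, even in adults. But tdTomato in this line stays bright in myelinating oligodendrocytes. She can see the cells she wants, so yes, she should go ahead.

Let's walk through the routine. First, she reveals the biocytin and stains for CC1, NG2 and myelin basic protein, or MBP. If she runs short of channels, she can divide the markers among cells. These slices are thick, so she helps the antibodies in with 1% Triton and four nights in primary.

Second, she makes sure that myelin has stained at the depth of each recorded cell. Otherwise, a negative result would tell her nothing.

Third, she follows the filled branches through confocal sections about 0.3 micrometers apart. In a flattened image, a neighbor's sheath can look as though it belongs to your cell.

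Fourth, she sorts the cells as anyone would. Those with NG2, no CC1, rectifying curves and sodium currents are precursors. Those with CC1, no NG2, linear curves and bushy, MBP-negative branches are premyelinating. Those whose processes run into MBP-positive sheaths are myelinating, and they make up her sample.

Finally, she calculates input resistance by dividing a small voltage step by the steady change in current it produces. She averages within each mouse, summarizes across mice, and writes in her methods that she targeted cells by tdTomato.

She has no reason to change reporters or to suppose that fading has hidden the mature cells from her. She can return to the rig tomorrow and keep patching red cells.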